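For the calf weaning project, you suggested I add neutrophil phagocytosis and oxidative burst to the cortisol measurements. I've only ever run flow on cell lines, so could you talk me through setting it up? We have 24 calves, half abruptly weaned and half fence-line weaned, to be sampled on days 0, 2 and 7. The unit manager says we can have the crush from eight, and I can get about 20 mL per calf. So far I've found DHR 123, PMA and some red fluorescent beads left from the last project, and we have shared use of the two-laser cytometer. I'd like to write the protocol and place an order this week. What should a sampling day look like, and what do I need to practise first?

I'd use whole blood, which avoids isolating neutrophils. Start at eight, alternating groups in the same order each visit, with day 0 before separation. Draw the cortisol tube immediately after restraint, then 6 mL into lithium heparin and 2 mL into EDTA for counts. Keep heparinised blood at room temperature and assay within about three hours, in two balanced batches. Cattle neutrophils start dying within hours, even refrigerated, so time each batch from its first bleed, arrange a driver if needed and record each tube's delay.

Prepare four 100 µL tubes per calf: DHR alone, DHR plus PMA, beads at 37°C, and beads on ice. For burst, load with 5 µM DHR for 10 minutes at 37°C, then stimulate with about 200 nM PMA for 20 minutes. For phagocytosis, allow 30 minutes with roughly 25 beads per neutrophil.

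Stop on ice, lyse, wash and read promptly, collecting 10,000 neutrophils at fixed settings. Gate by scatter, exclude autofluorescent eosinophils using unstained blood, and record percentage positive and median fluorescence. The ice control estimates surface binding.

Order tubes, ammonium chloride lysis buffer, fresh DHR and bovine granulocyte antibody CH138A with a fluorescent secondary to confirm your gate. Check that your beads are 1 to 2 µm and suit your lasers. Otherwise, buy pHrodo Green E. coli.

Practise lysis and gating first, then titrate PMA and beads on two or three spare calves. The time limit is uncertain for whole-blood assays, so compare paired tubes run immediately and after your longest planned delay. Finish with a timed rehearsal, since 96 tubes needs a helper and the cytometer booked all afternoon.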